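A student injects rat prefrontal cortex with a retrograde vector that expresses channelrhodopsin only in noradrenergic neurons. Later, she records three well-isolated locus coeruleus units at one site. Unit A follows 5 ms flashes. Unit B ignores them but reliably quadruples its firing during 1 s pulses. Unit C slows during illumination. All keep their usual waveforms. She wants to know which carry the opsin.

1. What is the usual test, and why does it fail here?

   It demands tight locking to brief flashes. Weak photocurrents charge these cells slowly, so it misses roughly a third to a half of responders.

2. Which units should she tag?

   She should tag B as well as A, judging by consistent rate increases during long pulses. Noradrenergic activation appears to inhibit neighbours, making indirect excitation unlikely. C stays untagged.

3. What should she verify?

   Evidence is sparse and differs among labs, so she should confirm selective expression histologically and collision-test crucial units.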